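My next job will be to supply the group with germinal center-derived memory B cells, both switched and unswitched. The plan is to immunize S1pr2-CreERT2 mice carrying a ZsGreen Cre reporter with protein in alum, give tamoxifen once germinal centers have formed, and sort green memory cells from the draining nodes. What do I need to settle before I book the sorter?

I need to know what green means. This driver also labels activated B cells, and up to about half of my green memory could have divided little recently and might never have entered a germinal center. Later tamoxifen won't fix that.

Findings vary among labs, so I'll look at ours first. I'll stain IgD, IgM, CD80 and PD-L2, with no-tamoxifen and adjuvant-only controls. If green memory is mostly switched or CD80⁺ PD-L2⁺, and green CD38⁺ GL7⁺ IgD⁺ cells are rare, the label will probably do. Otherwise I'll sequence the green IgD⁺ memory. Substantial mutation throughout would favor the label alone, while many near-germline antibodies would suggest a mixture.

Could I gate my way out of a mixture? An isotype gate would discard the unswitched cells we want, and antigen bait can enrich the little-divided ones.

For a mixture, then, I'll cross in Vav-tTA and tetO-H2B-mCherry so that division dilutes mCherry under doxycycline. With doxycycline over days 6 to 12 and tamoxifen on day 9, I'll sort CD38⁺ GL7⁻ ZsGreen⁺ mCherry-low cells on day 12 and describe them as predominantly germinal center-derived.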